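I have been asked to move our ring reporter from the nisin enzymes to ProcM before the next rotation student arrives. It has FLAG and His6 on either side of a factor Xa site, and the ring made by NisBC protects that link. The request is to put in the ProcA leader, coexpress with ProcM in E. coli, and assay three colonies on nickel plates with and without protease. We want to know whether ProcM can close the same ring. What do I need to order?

My first thought is that I only need a new leader fragment, since ProcM accepts so many cores. But that would leave FLAG in the substrate, and this reporter gives no resistant product with ProcM when it carries FLAG. I would get an empty readout and be tempted to blame the enzyme or the ring.

So the fragment needs two changes, the ProcA leader and HA in place of FLAG. His6 stays. FLAG's dense charge is probably what hinders ProcM, although its sequence or local shape could be responsible.

For each colony I will make sure the undigested signal is strong, then compare equal portions given factor Xa or buffer. My number is 100 times the digested signal divided by the mock-digested signal. I also want a culture without ProcM and a mutant with the ring cysteine changed to alanine. I expect resistance above those controls, and I will not call it a failure if it falls short of complete.

I am ordering the HA/His6 fragment, its alanine mutant and an anti-HA antibody.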